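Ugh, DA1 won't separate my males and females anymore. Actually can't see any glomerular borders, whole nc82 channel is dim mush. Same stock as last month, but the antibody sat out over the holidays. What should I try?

Try a fresh aliquot of nc82, as yours has probably degraded or grown something while sitting out. Without glomerular borders you can't measure DA1 reliably, so the lost sex difference is no reason to doubt the flies.

First, image a good slide from last month at the old settings. If that is unexpectedly poor too, check the laser, detector and objective. Otherwise, split one batch of brains between old and fresh nc82, about five each, keeping everything else identical. Use supernatant at around 1:30 for two days at 4°C, then secondary for two days, with thorough washes in PBS with 0.3% Triton.

If only the fresh antibody works, bin the old tube. If both fail, replace the secondary, especially if it sat out too, and make fresh 4% paraformaldehyde. Fix for about 20 minutes at room temperature, since overfixation weakens nc82 staining. Adding a third tube with fresh primary, secondary and fixative now could save you a week.

If you're waiting on a delivery, rat anti-N-cadherin (DN-Ex #8) with an anti-rat secondary also outlines glomeruli, though I wouldn't pool volumes across the two stains. Precious brains are worth unmounting and restaining. Keep your working nc82 at 4°C with 0.02% azide, freeze the rest in small aliquots, and confirm the borders are back before measuring DA1 again. If the aim is to sex brains, the male's thicker neuropil arch above the central complex and larger ring around the mushroom body peduncle are stronger cues than DA1, though they need good staining too.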